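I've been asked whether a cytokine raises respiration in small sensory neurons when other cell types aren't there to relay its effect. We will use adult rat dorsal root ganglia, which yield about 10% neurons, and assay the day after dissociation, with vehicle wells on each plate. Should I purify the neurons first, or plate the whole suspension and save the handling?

The standard objection to purifying is the loss of large neurons, but this project concerns the small ones.

What gives me pause is that I'd be removing a majority that may hardly register. When a rare cell type has far greater output per cell, a whole-well reading already belongs mostly to it. In these overnight cultures, oxygen consumption and acidification can both be largely neuronal, probably owing to cell size. If I only needed to know whose respiration I was recording, I'd wash the neurons out of sister wells, assay the remainder and quite possibly skip purification.

But I have to find out whether neurons respond on their own. Glia could use almost no oxygen and still release a messenger that drives the entire response. However neuronal the mixed signal proved to be, that possibility would remain. I'll purify the neurons as usual and compare cytokine with vehicle.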